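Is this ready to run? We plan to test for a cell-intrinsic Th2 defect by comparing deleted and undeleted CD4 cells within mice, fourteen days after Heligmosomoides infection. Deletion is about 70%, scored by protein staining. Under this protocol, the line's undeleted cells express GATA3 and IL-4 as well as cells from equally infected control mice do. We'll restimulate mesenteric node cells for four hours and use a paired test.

Best answer: Internal controls need some thought whenever cells rely on a signal pooled among them, since a disabled majority can deprive the rest. Cre escapers can fail beside deleted Th2 cells, probably from lack of IL-4, and so mask an intrinsic defect.

For that masking to occur, though, the escapers must actually be impaired. Yours match cells from separate infected controls under the same conditions, which shows that their surroundings support differentiation. They are a valid reference, and a shortfall in the deleted cells next to them points to an intrinsic requirement.

Go ahead as written. Gate live single CD4 cells, split them by the protein stain, and compare GATA3+ IL-4+ frequencies within each mouse.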